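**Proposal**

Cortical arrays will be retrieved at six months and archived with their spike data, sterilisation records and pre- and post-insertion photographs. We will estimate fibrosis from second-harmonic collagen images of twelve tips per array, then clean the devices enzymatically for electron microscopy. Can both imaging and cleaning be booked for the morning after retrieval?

**Review**

This timetable assumes that one signal identifies one tissue. Where a signal is shared, the target is credited with its neighbours' contribution. In cold-exposed brown fat, for example, a standard macrophage marker also labels dendritic cells, which probably account for most of the apparent macrophage division.

Here, normal collagen-rich pia may leave with the array and cover the tips. Fibrosis would be overstated, and cleaning would destroy the evidence.

Please postpone cleaning until you have tiled stacks of each whole array. Allow analysis time to trace vessels and match their mirror image to the pre-insertion photograph, which identifies original pia. Then review the matched electrodes' recordings: large spikes into late sessions argue for displacement at retrieval and against failed penetration. Omit that tissue from the fibrosis estimate.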